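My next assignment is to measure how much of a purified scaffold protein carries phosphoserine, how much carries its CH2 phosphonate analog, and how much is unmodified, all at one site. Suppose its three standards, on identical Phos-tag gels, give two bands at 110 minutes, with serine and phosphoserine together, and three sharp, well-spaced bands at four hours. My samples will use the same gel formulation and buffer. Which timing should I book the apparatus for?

Four hours looks right, but let me think through why I might hesitate.

The case for stopping early comes from superfolder GFP with the analog at position 150. On 8% Wako gels, that form is far above serine and phosphoserine before they separate, so a brief run is enough to measure incorporation. There is also a less certain concern that a long run can spread the analog band.

Neither point argues for a brief run here. I need phosphoserine as a separate number, and at 110 minutes it is buried with serine. As for spreading, this protein's own standards stay sharp and apart at four hours. That is exactly the comparison I would ask for with a new protein, and it settles the choice whatever causes the shifts.

My procedure will be as follows.

1. I'll keep the formulation, buffer and current the same as for the standards, since the four-hour timing belongs to those conditions.
2. I'll put all three standards on each sample gel, with loads inside the stain's linear range.
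3. I'll run for the full four hours, so that phosphoserine and serine are properly apart.
4. I'll assign each sample band by its matching standard. The order seen with GFP needn't hold for my scaffold protein, so I won't borrow it.
5. I'll subtract background and record A for the analog band, P for the phosphoserine band and S for the band at the serine position.
6. I'll calculate the analog fraction as A / (A + P + S), the phosphoserine fraction as P / (A + P + S), and the remainder as S / (A + P + S).
7. I'll confirm the residues by tandem mass spectrometry, including whether the remainder is all serine.

One long gel gives me all three numbers, so I'm booking the four-hour slot.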